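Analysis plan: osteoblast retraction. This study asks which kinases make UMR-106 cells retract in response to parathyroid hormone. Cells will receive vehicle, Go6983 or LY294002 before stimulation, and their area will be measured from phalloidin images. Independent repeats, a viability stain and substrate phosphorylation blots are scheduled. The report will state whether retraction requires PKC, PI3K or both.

Declare a kinase required only if a chemically unrelated inhibitor also prevents retraction. Go6983 and LY294002 both reportedly affect L-type calcium channels, so two hits could reflect one off-target, which repeats, viability and blots cannot reveal. Add a PKC pseudosubstrate and replenished wortmannin at up to 1 µM, confirming kinase suppression. Test PMA alone for sufficiency, and test nifedipine and diltiazem separately against the hormone. If retraction survives verified kinase suppression, classify the original hit as probably off-target. Keep any channel assignment provisional pending knockdown and calcium entry measurements.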